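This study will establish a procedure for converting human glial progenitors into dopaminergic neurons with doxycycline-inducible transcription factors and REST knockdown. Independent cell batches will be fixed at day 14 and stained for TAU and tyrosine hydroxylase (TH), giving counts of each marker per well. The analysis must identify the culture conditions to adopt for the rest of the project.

The usual first choice would be NDiff227 with CHIR99021, SMAD inhibitors and valproate, judged by neuron yield. However, TAU counts can conceal its weak dopaminergic conversion. Our default will be B27/Neurobasal with doxycycline and growth factors, without that cocktail, where we anticipate TH efficiency around an order of magnitude higher. Because supporting evidence is sparse, we will compare both media within each batch, selecting on TH-positive cells per well and per TAU-positive neuron. The decision will not extend to fibroblasts, which favor an N2-supplemented base and benefit from CHIR99021.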